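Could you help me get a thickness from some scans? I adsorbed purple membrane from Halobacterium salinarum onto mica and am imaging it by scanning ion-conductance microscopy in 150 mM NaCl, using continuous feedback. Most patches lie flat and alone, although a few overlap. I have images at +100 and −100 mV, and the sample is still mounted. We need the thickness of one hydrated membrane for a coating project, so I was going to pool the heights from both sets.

Please keep the two sets apart. Each height includes the difference between the pipette's standoff over membrane and over mica. Standoff is greatest near zero surface charge and shrinks for either sign, so pooling opposite biases still leaves strongly charged surfaces looking too low, potentially by several nanometres.

Your overlaps are the best route. Measure from the top of one sheet to the top of the sheet lying on it, where equal charges make the standoffs cancel. Purple membrane has two different faces, so use only steps that disappear when you subtract the two bias images.

For height above the mica itself, use atomic force microscopy (AFM) at about 100 pN, or make this correction.

1. Image one field at both biases with a 99% setpoint, allowing 2–5 minutes after the switch.
2. Level, align and subtract the images. Read Δh = h(−100) − h(+100) from the spacing of the histogram peaks.
3. Convert this to charge contrast using σ_membrane − σ_mica ≈ 5.8 Δh, in mC/m² with Δh in nm. The factor is specific to your salt and these settings.
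4. Simulate axisymmetric Poisson–Nernst–Planck approach curves from −50 to +50 mC/m² to obtain the standoff d(σ, V). Enter your own pipette geometry, because standoff scales with radius, and mesh finer than the Debye length near surfaces.
5. Take repeated approach curves on bare mica at both biases in quick succession. Find the σ_mica that reproduces their standoff difference, then add the contrast to get σ_membrane.
6. Compute t = h(V) − d(σ_membrane, V) + d(σ_mica, V), and list both raw heights beside it.

Call the result an estimate, since the model's support comes from a few gel-phase lipids and runs from known thickness to charge. The corrected polarities will agree almost automatically, so test the answer against your overlaps or AFM.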